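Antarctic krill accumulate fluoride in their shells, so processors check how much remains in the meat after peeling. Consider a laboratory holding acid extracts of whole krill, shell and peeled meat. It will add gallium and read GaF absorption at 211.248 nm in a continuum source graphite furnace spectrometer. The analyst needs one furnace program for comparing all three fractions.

Vaporize only just hot enough to form GaF efficiently. Mineralized shell seems to call for strong heating, but extra heat activates interferences. Calcium that is harmless at 1300 °C can lower recovery by about a fifth at 1600 °C, probably by capturing fluorine as CaF. Phosphate's positive bias also grows, so fractions with different mineral contents are distorted differently. With excess gallium and modifiers present, scan standards and extracts from 1000 to 1600 °C and work just above the temperature of maximum signal, usually at 1300 °C. These magnitudes rest on limited evidence, so check recovery with and without added calcium and phosphate.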